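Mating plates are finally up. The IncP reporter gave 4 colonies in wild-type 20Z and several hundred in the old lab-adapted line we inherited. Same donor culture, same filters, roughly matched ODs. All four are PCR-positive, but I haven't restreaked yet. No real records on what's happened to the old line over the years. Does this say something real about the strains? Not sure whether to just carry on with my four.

Carry on with your four, since one verified clone is enough and the wild type is the background you can trust. The difference may well be real, but one mating can't establish that.

My best guess is that the old line has lost 20Z's native plasmid, which seems to compete with incoming IncP vectors and could explain a gap this size. It could instead have lost a restriction system, or have a surface change that helps mating. Next, matched ODs may have hidden differences in growth phase or survival on the mating medium. The old line's colonies could also be background, if it has become resistant or is no longer pure 20Z.

Restreak all four now, twice from single colonies, on selective medium at full salt and pH 9. PCR from the original plate can pick up donor DNA, even from dead cells, so repeat it afterwards with untransformed 20Z as a negative control. Check for surviving donor on LB at 37 °C, confirm the reporter signal, and freeze two or three clean clones. Compare their signals too, since a rare transconjugant can carry a damaged plasmid, and sequence the plasmid from any you will rely on.

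The quickest checks on the old line are to PCR for two native plasmid genes, with a chromosomal control and wild type alongside, and to plate it unmated on the same antibiotic. Take a few of its colonies through the same restreaking and reporter PCR. If those hold up and you want to pursue it, run three independent matings per strain from actively growing cultures and compare transconjugants per viable recipient recovered from the filter. A consistent gap of tenfold or more would justify sequencing both genomes, which also confirms identity. Freeze the old line now, as it could be a useful host, though I wouldn't use it for reporter measurements without knowing what has changed.

If none of your four survives, repeat the wild-type mating with several filters and plate everything you recover. If yields stay too low, consider a recipient cured of the native plasmid.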